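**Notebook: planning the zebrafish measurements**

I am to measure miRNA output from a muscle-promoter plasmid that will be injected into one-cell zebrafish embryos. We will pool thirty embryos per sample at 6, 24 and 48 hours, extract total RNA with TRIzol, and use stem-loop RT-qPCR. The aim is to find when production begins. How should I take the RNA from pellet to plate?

Injection volumes will vary, but pools of thirty should smooth that out.

What nags at me is that the sequence I am looking for goes in at time zero, in another chemical form. If a detector cannot fully distinguish the forms, something merely delivered seems to have been made.

Injected plasmid could follow my RNA through TRIzol and make expression appear to start too early. I know of this in transfected cells, so in embryos I can only suspect it.

My instinct is to run no-RT wells. But stem-loop assays respond to precursor-encoding DNA mostly when reverse transcriptase is present, probably because it copies DNA too, so those wells could be blank regardless.

I will digest every sample with RNase-free DNase I, at 4 units per 5 µg for an hour at 37°C, then add EDTA to 5 mM and heat at 75°C for 10 minutes. Each time point gets a mock-treated partner, and plasmid alone will test the digestion. If the earliest signal comes from DNA, it should disappear only in the digested aliquot.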